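A biochemist following S-nitrosoglutathione breakdown would naturally assume that leftover ultraviolet absorbance means leftover compound. With a thiol and enough selenite, however, the compound vanishes within minutes, and secondary products then absorb at the same wavelength. A finished reaction looks stalled.

A microbiologist may likewise take flat optical density to mean no growth. Yet bacteria can lighten brown wood hydrolysate, probably by degrading its components, and so offset their own turbidity. In both cases, something besides the target changes the reading during the experiment.

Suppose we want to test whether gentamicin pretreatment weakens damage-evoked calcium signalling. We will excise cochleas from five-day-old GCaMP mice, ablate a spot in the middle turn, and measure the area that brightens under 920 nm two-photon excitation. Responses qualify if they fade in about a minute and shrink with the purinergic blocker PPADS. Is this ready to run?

Here too, all changing light is credited to one source, although a detector adds up everything in its channel. GCaMP corresponds to the compound or the bacteria, and the epithelium to the changing mixture around them. Damaged epithelium can brighten without indicator, probably because supporting cells shrink. That inflates the area, and a gentamicin effect on tissue optics could be reported as altered calcium signalling.

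This brightening also lasts about a minute and is reduced by PPADS, so neither criterion identifies calcium. Amend the plan before running it:

1. Ablate several indicator-negative littermates per treatment, since the signal is intermittent.
2. Match age, turn, depth, laser power, gain and lesion size.
3. Compare absolute fluorescence changes from a 30-second baseline, because dim baselines inflate ratios.
4. Accept as calcium those responses that follow expressing cells' outlines and clearly exceed the indicator-negative response.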